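What else carries your marker? Users studying neutrophils often take surface CD63 as proof that granules have emptied. It can remain elevated after a treatment has stopped cargo release, probably because other vesicles also deliver it. An effective inhibitor then looks weak.

Mouse geneticists meet a similar ambiguity with Cdh5-CreERT2, a tool for deleting genes in vessel lining. In skin, the cells wrapping nerves also express Cdh5 and undergo deletion, so vessels may be blamed for their effects. Both readings assume that a marker has a single home.

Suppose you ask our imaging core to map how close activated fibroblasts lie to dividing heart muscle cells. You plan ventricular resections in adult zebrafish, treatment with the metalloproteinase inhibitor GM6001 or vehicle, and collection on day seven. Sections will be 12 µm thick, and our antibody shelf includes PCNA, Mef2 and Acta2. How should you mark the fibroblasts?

Acta2 is tempting because it marks activated fibroblasts in mammals. Like Cdh5, though, it can label another population, and like CD63, it can suggest an event that it doesn't track. In this model, the additional interstitial Acta2-positive cells under GM6001 lack a col1a2 fibroblast reporter, so you would measure distances to unidentified cells. Filtering them out is insufficient, because these hearts have a further peculiarity: their fibroblasts activate without a detectable increase in acta2.

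Bring us col1a2 or tcf21 reporter fish. Add fli1a to separate out endocardium, and detect postnb and fn1a/b within the remaining reporter-positive cells. Measure your distances from those cells, using uninjured hearts to set the expression baseline. If you also map Acta2, give it a separate layer, without calling it "activated" or "myofibroblast-like".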